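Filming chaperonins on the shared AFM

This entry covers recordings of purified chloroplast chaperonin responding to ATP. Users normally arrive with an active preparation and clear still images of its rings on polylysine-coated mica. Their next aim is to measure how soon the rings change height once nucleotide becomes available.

1. Try uncoated mica, because polylysine may slow the motion you want to time.
2. Pretreat it for 30 minutes with 1 M KCl, 10 mM Tris-HCl, pH 8.0, to weaken electrostatic attachment, then rinse into your activity buffer.
3. Compare surfaces under identical conditions, since this advice rests on P2X4 alone. Keep the weakest attachment that permits imaging.
4. Release caged ATP while scanning, so all rings share a starting time.
5. Let rings wander, then align and average about ten per time point, which restores detail without restraining them.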